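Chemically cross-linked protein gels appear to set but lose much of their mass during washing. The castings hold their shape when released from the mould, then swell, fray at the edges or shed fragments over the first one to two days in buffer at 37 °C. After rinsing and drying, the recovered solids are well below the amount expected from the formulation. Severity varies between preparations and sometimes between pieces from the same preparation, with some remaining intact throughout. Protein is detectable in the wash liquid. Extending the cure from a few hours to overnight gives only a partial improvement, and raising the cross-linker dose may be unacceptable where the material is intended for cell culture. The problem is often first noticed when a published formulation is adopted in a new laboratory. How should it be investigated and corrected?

Most likely, much of the protein never joins a continuous covalent network. Physical gelation or sparse cross-linking holds the casting together until warm buffer extracts the loose material. Variation within a batch points first to mixing, and the limited benefit of longer curing suggests that the reaction stalls.

Work through these causes before raising the dose:

1. The mixture may set before it is uniform. Add diluted cross-linker with vigorous mixing, or use 10 to 20 passes between coupled syringes, and cast smaller batches. Keep gelatin at 37 to 40 °C while mixing. Dye in the cross-linker reveals streaks, and numbering the castings reveals any effect of pouring order. Concentrated K₂HPO₄, if used, can briefly precipitate gelatin peptides, and anhydride cross-linking before they redissolve gives weak, uneven gels. Premix protein and phosphate for at least 30 seconds, until clear, and add cross-linker last. Other proteins may not redissolve, so check a small sample.

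2. The pH may be wrong or drifting. Measure it in the reacting mixture, since NHS esters and anhydrides release acid that overwhelms PBS. For these, preadjust the protein and try 50 to 100 mM phosphate or HEPES at pH 7.5 to 8, going lower if it sets too quickly. For EDC, use MES at pH 5 to 6. Exclude Tris and glycine.

3. The cross-linker may have degraded. Compare a new bottle, warmed before opening, and dissolve it immediately before use.

4. The protein may differ from the published material. Match its type and molecular weight or Bloom strength, or raise its concentration by a quarter.

For a quick diagnosis, compare the current method with better mixing, controlled pH, fresh reagent and all three together, using at least three pieces each. Wash for 48 hours at 37 °C, rinse out salts and dry to constant weight. Compare with unwashed sister pieces, allowing for their salt content. Early loss that levels off indicates unattached protein. Continuing loss suggests contamination or bond hydrolysis, so repeat under sterile conditions and check for ester linkages in the cross-linker.

If losses remain high, change to a more stable linkage. Microbial transglutaminase at about 10 U per gram of gelatin is a good starting point for cell culture.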